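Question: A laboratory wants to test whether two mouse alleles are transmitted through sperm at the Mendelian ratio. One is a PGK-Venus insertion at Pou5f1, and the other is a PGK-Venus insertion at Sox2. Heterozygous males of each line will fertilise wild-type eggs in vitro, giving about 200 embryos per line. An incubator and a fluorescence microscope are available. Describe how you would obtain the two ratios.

Model answer: Counting glowing embryos measures inheritance only if every carrier can be seen, and here the labels lie within developmentally controlled genes. A label in such a position may be undetectable until the resident gene is strongly expressed, even when it brings its own promoter. The mechanism is unproven.

The visible fraction is p = t × d, where t is transmission and d is the fraction of carriers detectable. Among Sox2 morulae, d is expected to be near zero. A normal t of 0.5 would then be misread as severe transmission failure, apparently confirmed by the normal count in the other line.

Each PGK reporter needs its own scoring stage, predicted from its host's strong zygotic expression: onset is around the 8-cell stage at Pou5f1 and in the blastocyst at Sox2. I would provisionally score morulae and E4.5 blastocysts respectively. I would measure d by imaging individually cultured embryos beside noncarriers and then genotyping them, choose a stage where it approaches one, and only then compare p/d with 0.5.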